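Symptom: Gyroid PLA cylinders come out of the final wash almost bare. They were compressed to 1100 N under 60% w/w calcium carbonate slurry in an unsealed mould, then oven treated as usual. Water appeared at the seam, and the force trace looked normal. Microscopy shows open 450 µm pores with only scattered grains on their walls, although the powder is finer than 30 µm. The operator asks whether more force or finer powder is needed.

Check the plunger speed before changing either. Travel at 1–5 mm/min gives poor infiltration despite wide pores and full load, probably because water leaves first and the thickened slurry stays outside. Select displacement control, set 100–200 mm/min, and drive to the same force in one movement, staying below yield. Should a spare overshoot, reduce the cutoff and keep the speed. This remedy has only preliminary support in one material system, so verify it by comparing dry mass gain and sectioned interiors with those of your earlier cylinders.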